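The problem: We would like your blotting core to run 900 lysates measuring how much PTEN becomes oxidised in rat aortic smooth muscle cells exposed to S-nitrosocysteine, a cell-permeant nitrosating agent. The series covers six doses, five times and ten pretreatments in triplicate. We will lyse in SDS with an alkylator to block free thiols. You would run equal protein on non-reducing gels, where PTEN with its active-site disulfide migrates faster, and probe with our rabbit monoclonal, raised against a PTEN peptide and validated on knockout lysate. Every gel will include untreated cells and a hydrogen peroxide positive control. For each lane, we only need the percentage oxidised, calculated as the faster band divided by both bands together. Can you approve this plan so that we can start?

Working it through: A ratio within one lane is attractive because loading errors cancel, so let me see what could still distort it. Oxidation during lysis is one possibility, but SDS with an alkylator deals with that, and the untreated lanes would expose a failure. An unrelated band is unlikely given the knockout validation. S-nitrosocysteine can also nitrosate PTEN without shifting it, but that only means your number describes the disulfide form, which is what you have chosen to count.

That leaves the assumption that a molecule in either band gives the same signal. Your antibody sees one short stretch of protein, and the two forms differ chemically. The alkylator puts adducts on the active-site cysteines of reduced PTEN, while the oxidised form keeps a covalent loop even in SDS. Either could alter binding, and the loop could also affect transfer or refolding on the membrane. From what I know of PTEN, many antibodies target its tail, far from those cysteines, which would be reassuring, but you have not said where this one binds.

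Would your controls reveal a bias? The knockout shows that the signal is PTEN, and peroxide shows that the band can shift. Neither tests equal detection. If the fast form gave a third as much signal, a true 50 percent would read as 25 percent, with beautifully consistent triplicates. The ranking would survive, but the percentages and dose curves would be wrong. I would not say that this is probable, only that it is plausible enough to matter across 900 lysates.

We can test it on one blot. Which samples should go on it? Peroxide would only validate the form that peroxide makes. S-nitrosocysteine reacts with thiols by a different route and could leave other disulfides or adducts. If the antibody sees those poorly, they drop out of both bands, and the ratio reads low however good the positive control looks. The test therefore has to use your actual treatment.

Send untreated, peroxide-treated, and middle- and top-dose S-nitrosocysteine lysates. We will remove excess alkylator, split each, and incubate with vehicle or 20 mM DTT for 30 minutes at 25°C. After quenching with sample buffer containing 100 mM maleimide, we will run the pairs together and normalise each band to a total-protein stain.

If the summed PTEN signal falls with dose and DTT brings it back, oxidised protein is escaping detection. We would then report percentage loss of the reduced band relative to untreated cells, using that independent loading measure. Signal that DTT fails to restore could reflect degradation or irreversible modification, and could not simply be counted as reversible oxidation.

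So I can't approve the 900 as written. That pilot comes first, and we keep your ratio only if the two bands add up to the DTT-treated signal at each dose.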